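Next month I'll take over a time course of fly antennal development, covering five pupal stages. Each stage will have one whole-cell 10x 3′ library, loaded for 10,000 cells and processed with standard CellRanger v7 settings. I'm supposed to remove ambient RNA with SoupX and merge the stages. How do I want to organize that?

Each stage's matrix will come from its own dissociation and its own round of automatic cell calling, and SoupX will inherit those calls. Excess low-UMI calls can inflate its estimate in pupal leg libraries. Whether antennae share the problem is open, but uneven oversubtraction could resemble developmental change, so I'll test each stage.

I'll set the default estimate beside estimates from the top 10,000, 12,000 and 14,000 barcodes, and examine any low peak in the log UMI histogram. Low values throughout mean no cap. High values throughout send me to real contamination or marker choice.

A fall that levels out makes the omitted barcodes decisive. If they express distinct markers, I'll first try keeping them, with contamination estimated from confident cells. If they don't, I'll rerun with `--force-cells=12000`, moving to 14,000 should that erase the low peak. I'll then cut off the remnant at that stage's own trough.

Once each library has its cell set, I'll apply our quality filters, correct it individually and merge the five stages.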